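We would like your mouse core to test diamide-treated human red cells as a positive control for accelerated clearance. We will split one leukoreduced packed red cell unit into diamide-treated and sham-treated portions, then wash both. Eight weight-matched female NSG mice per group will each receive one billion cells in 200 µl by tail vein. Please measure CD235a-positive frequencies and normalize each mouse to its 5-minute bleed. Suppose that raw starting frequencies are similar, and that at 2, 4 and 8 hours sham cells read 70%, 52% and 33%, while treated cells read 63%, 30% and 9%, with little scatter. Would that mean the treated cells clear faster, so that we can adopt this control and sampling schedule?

The treated-to-sham ratios are 0.90, 0.58 and 0.27 at 2, 4 and 8 hours. Between 2 and 8 hours, the apparent half-lives are about 5.5 hours for sham cells and 2.1 hours for treated cells. With eight mice per group and little scatter, chance is an implausible explanation, so any error would have to be systematic.

The main assumption is that the 5-minute bleed represents the same starting population in both groups. Diamide stiffens red cells, and immediate trapping in lung or spleen could leave a small, selected remainder as the treated baseline. That would lower the raw starting frequency, however, and equal doses in weight-matched mice gave similar values. Early trapping would also tend to understate the treatment effect.

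A falling CD235a frequency could instead reflect lost staining. Yet diamide acts on thiols, glycophorin A has no cysteine, and the treated cells are detected normally at baseline. Vesiculation might dim this abundant antigen, but would hardly turn most surviving cells negative. Carried-over diamide is removed by washing, while sampling withdraws human and mouse cells in proportion, leaving their ratio essentially unchanged.

The substantial sham loss is expected because NSG mice retain macrophages that remove human red cells. It does not obscure the comparison, since a third of the sham signal remains at 8 hours and the groups differ by more than 20 percentage points at both later bleeds. Splitting one unit controls for donor and storage effects. The data do not distinguish phagocytosis from sequestration or lysis, but a control for removal from the circulation does not require that distinction.

Yes, these results would show with high confidence that diamide-treated cells clear faster than sham cells. Adopt the control with the 5-minute normalization and the 2, 4 and 8 hour bleeds as proposed.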